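Why might a field of infected plants test negative for virus? Small RNA sequencing detects fragments made by the plants' antiviral machinery, so it depends on their response as well as on infection. Yields vary enormously, possibly because that response is weak in persistent infections. RT-PCR can find what sequencing misses.

Cohesive bacteria can escape notice too. In a standing tube, cells have to collide and gather into clumps heavy enough to sink. Some adhesive proteins make no difference there, yet slow the break-up of a packed pellet. Each negative test contains a hurdle that a true positive need not clear.

**Exercise**

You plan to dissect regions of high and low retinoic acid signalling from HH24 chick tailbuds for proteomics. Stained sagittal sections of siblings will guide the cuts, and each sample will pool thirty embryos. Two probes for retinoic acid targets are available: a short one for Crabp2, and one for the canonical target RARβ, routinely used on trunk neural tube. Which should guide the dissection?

**Solution**

Either probe adds a hurdle, because signalling cells will be seen only if they also transcribe that gene. Signalling corresponds to infection or cohesion, and transcription to fragment production or sinking. A poorly responding gene would put active tissue in your low-signalling pool and blur the protein differences. The parallels cannot say which gene responds well, and since both probes are indirect, your choice will need testing.

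Choose Crabp2. It is known to reveal activity in the late tailbud, where RARβ stains weakly, possibly because their response elements differ (DR1/DR2 and DR5, respectively). At HH24, expect it in mesoderm progenitors and the neural part of the chordoneural hinge. Success in the trunk qualifies neither probe for this tissue, so culture matched HH19-22 tailbuds for 24 hours with vehicle or 5 µM RAR and RXR antagonists. Develop them together, and confirm that blockade reduces Crabp2 before you start collecting.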